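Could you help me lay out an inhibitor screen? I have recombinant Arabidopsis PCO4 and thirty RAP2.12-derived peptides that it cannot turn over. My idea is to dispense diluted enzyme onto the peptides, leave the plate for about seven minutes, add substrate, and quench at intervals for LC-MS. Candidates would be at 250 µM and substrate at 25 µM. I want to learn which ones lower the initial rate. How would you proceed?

Start with a pilot on three or four peptides in both orders of addition. PCO4 that has waited with an unreactive mimic gives several times the rate of enzyme that has waited alone, so your layout would report activators. With mimic and substrate introduced together, the increase is less than twofold or missing. The order is a likely but unconfirmed cause, and the pilot tests it directly.

1. At pH 8, make an enzyme mix containing 0.2 µM PCO4, 40 µM FeSO4 and 2 mM ascorbate. Make a substrate mix containing 50 µM substrate and 10 mM TCEP.

2. For preincubation, include 500 µM candidate in the enzyme mix. For simultaneous addition, include it in the substrate mix instead.

3. Give each arrangement its own vehicle wells and wells with an unrelated peptide at the candidate's concentration. Unrelated peptides can lift rates a little, so judge enhancement against them.

4. Hold the mixes for seven minutes at 25 °C, combine equal volumes, and take early time points.

5. In the same session, dilute enzyme from stock and assay it at once, with and without candidate. A control that has also waited cannot reveal what the wait costs.

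6. Divide each initial rate by the matching vehicle rate. Equal ratios in the two arrangements mean that order does not matter for that peptide.

7. Compare the raw rates as well. If preincubated enzyme outruns both fresh samples and the held vehicle, that points to real activation. If it only gets near fresh enzyme while the held vehicle drops, protection is sufficient to explain the gain.

If holding costs activity, fix the holding conditions and repeat the pilot. If the orders then agree, use your original layout. If preincubation still boosts rates, try simultaneous addition for the thirty peptides and run a separate preincubated set to look for slow binders.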